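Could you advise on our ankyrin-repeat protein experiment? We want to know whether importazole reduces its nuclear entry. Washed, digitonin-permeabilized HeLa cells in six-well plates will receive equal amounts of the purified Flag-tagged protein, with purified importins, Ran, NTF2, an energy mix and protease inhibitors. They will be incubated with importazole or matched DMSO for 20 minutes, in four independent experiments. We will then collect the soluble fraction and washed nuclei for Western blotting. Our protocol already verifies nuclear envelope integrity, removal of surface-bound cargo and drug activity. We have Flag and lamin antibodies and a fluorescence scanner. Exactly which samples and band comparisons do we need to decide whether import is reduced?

We need a measure of how much cargo ends up inside a given quantity of nuclei. With envelope integrity and removal of surface-bound protein already verified, full-length Flag in the washed nuclei supplies the numerator. Permeabilized cells can detach during washing, so recovery may vary between wells, and lamin in the same lane corrects for that. Twenty minutes of drug is very unlikely to change the amount of assembled lamina.

In intact cells we would also want total lysate, since less nuclear protein could reflect lower expression or faster turnover. Here we add equal amounts of purified cargo, wash away the cytosol and include protease inhibitors during a short incubation, so those explanations have little force. Nor do we gain much from a nuclear-to-soluble ratio. The soluble fraction is essentially the reaction mix, where cargo is normally in large excess, and dividing by it would mostly add measurement error. A cytoplasmic marker would likewise tell us less about cargo carryover than our existing surface check does.

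We might wonder about energy-free or importin-free reactions, especially since some ankyrin-repeat proteins enter nuclei without importin beta. Those would help identify the route, but our question is whether this drug reduces entry, and matched DMSO answers it. Because drug activity is verified, an unchanged signal would also be interpretable for this reconstituted system. Fluorescence detection suits the comparison, and pairing within experiments removes day-to-day differences in import efficiency.

We need eight samples: washed nuclei from DMSO and importazole in each of four experiments. Run each pair on the same blot, divide full-length Flag by same-lane lamin within the scanner's linear range, and calculate importazole over DMSO for each experiment. Ratios consistently below one, supported by a paired test on log values, indicate reduced import. We can be confident this comparison is sufficient.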